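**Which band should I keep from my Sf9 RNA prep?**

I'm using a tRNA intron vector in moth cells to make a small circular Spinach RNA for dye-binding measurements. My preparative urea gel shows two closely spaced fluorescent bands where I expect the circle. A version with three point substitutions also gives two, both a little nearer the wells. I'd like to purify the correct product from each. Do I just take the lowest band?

Taking the lowest band as correct labels the others as overlong splice products, and you could throw away good material. A small circle need not unfold fully in urea. Point substitutions can slow it without changing its length, and both halves of a doublet can have the same junction.

Cut out all four bands and keep them separate. Reverse transcribe a little of each, then do PCR with back-to-back primers facing outward. A ladder with steps of one circle length supports circularity. Sequence the products and line up each join with the precursor from that vector. You are looking for exon bases that stayed in or intron bases that went missing.

Any band with the predicted sequence and junction is a candidate, wherever it ran. If all four pass, different folds or base modifications are your best guesses, so I would measure binding on the fractions separately before pooling a pair.

The evidence for this behavior is narrow and its cause has not been demonstrated, so your own reads have to settle it. Until they arrive, label the tubes "upper" and "lower" and make no claim about cleavage.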